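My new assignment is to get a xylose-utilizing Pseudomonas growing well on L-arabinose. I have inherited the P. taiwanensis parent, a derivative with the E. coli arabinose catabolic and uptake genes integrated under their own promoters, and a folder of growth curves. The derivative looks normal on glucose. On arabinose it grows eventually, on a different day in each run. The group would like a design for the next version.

My first impulse is to add uptake or strengthen a promoter. But long, variable lags suggest that something I am already expressing is harmful, and that the cultures are waiting for mutants. More expression could make that worse. Normal growth on glucose is no reassurance, because the cassette is largely uninduced there.

My main suspect is araE. It can impair growth in this host even in single copy under native control, probably through excessive expression, although that mechanism is unmeasured.

1. I will confirm the background. The expectation that araCBAD suffices applies to a host lacking gcd and expressing xylE, xylA, an evolved xylB, talB and tktA.
2. I will integrate only araC and araBAD with their native divergent promoter region, omitting araE and its promoter. This is the change most likely to matter. The inherited strain becomes my comparison.
3. I will follow independent clones of both on arabinose and glucose for up to a week, recording lag separately from rate, the slope of ln(OD) against time.
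4. I will isolate colonies from late cultures and retest them on 24 mM arabinose. One batch can be enough to select fast growers.
5. I will sequence isolates from independent cultures, starting with the cassette. Repeated stops or frameshifts in a gene argue for dropping it. For missense changes, I will delete the gene to see whether it is still needed, since a required enzyme such as a kinase might just need less activity.
6. I will rebuild the change in the unevolved parent. Only when both lag and rate match the isolates will the module go into production strains.

Results elsewhere are mixed, so my side-by-side comparison has to decide. I also cannot say whether arabinose enters through XylE or a native transporter. If the minimal cassette fails, or struggles at low sugar concentrations, I will try graded, weak transporter expression, treating both weak AraE and AraFGH as untested options.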